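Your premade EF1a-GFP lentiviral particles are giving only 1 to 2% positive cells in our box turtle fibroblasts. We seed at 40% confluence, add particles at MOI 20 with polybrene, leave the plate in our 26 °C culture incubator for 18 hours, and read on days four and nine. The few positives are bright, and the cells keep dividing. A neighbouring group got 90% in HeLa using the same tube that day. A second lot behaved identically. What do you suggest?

We suggest moving the 18-hour transduction to 37 °C, as 26 °C is the likeliest limitation. The vector derives from a mammalian virus, and its uptake and enzymes are probably less efficient in the cold. The HeLa result and second lot argue against faulty particles, and the bright positives suggest EF1a works in your cells.

Turtle fibroblasts can tolerate one night at 37 °C, but this may vary by species, so check yours with a pilot. Keep MOI 20 and compare 26, 30 and 37 °C, changing the medium at 18 hours as usual. Then return the plates to 26 °C and read on days four and nine. Include virus-free wells with and without polybrene at each temperature to separate heat damage from polybrene toxicity. Choose the condition giving the most GFP-positive cells that resume dividing. If 37 °C harms them, shorten the exposure or use 30 °C. In a duplicate set, spin at 800 × g for 60 minutes with 4 to 8 µg/mL polybrene to improve contact. Prewarm the medium and centrifuge so that the cells start at the intended temperature.

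If warming does not help, the next suspect is poor entry or restriction of the HIV capsid in turtle cells. Infecting HeLa at 26 and 37 °C alongside will help distinguish these from temperature, since good transduction at both would point to a species barrier. In that case, we would electroporate a piggyBac EF1a-GFP construct with its transposase, because another lot is unlikely to help.

If you simply need a GFP line, sorting and expanding your existing positives may be quickest, provided the cells have enough passages left.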